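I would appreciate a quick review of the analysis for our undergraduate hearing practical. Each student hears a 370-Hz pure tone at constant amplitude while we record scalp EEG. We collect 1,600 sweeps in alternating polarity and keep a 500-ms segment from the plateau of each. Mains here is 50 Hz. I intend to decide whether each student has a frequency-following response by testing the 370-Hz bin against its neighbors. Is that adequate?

Yes, it is. Testing one frequency can miss responders when a tone is amplitude-modulated, because the sound then has sidebands at the carrier plus and minus the modulation rate, and some listeners respond detectably only there. Your tone has constant amplitude throughout the analyzed segment. It has no such sidebands, so 370 Hz is the right target.

Average each polarity separately and subtract the averages. Transform the 500-ms segment without padding. It contains exactly 185 cycles, so the response will fall on a single bin. Divide that bin's power by the mean of the ten bins on each side, skipping the mains harmonic at 350 Hz and using 348 Hz in its place. With locally flat noise, a ratio above 3.23 is significant at 0.05 under F(2, 40). You need no correction for multiple frequencies.

Include the usual silent and clamped-tube controls. For students who do not pass, look at recording noise and retained sweeps, and explain that an undetected response does not show that their hearing is impaired.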